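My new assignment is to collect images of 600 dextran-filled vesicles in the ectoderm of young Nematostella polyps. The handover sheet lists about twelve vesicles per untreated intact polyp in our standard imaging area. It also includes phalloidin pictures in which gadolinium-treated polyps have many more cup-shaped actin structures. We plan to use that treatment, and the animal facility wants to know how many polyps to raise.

First I need to settle which stage I am collecting. It is completed engulfment, which I measure as dextran retained after washing. The actin pictures describe an earlier stage. Cup number equals initiation rate times lifetime, while vesicle production equals initiation rate times the fraction closing successfully. Stalled cups could fill those pictures and give me nothing extra.

I know that intact Hydra responds to 50 µM GdCl3 with a marked rise in cups but no detectable rise in filled macropinosomes after a 20-minute dextran pulse. That evidence is narrow and allows a modest change. Nematostella could differ, but I would have to show it.

Second, I calculate from the control yield. I need 600 / 12 = 50 treated polyps, plus 50 controls if we compare groups. If I assumed a fivefold gain that never appeared, ten polyps would leave me with about 120 vesicles.

Third, I will lower that request only after a cargo pilot. I will pulse both groups in parallel, wash, immobilize and image equal areas promptly. Hydra is relaxed in 2% urethane and imaged immediately because urethane is cytotoxic, and I must check what suits these polyps. I want at least three independent preparations of about ten animals per condition, with animals nested within preparations in the analysis.

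Fourth, my baseline must come from intact polyps handled as mine will be. In Hydra, amputated body columns threaded on a filament have roughly ten times the cups of fixed intact animals, and gadolinium adds little there.

Fifth, I will count vesicles in the first treated batch. If cups and cargo disagree, I will film actin and dextran together and score the fraction of cups leaving a filled vesicle. Hydra cups last around two minutes, so I will start with frames every ten seconds. A pH-insensitive dextran will test whether weak acidification is hiding vesicles from pHrodo.

Whatever happens, I cannot name a channel from this, because gadolinium blocks many.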